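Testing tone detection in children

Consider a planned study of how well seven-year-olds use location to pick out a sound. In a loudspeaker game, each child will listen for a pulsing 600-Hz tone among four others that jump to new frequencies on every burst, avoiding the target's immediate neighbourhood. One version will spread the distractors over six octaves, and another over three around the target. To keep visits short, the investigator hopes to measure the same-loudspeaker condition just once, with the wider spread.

The shortcut assumes that range changes masking only slightly. Concentrating the same energy into fewer octaves does predict a mere 4 dB. In young adults with normal hearing, though, thresholds average about 20 dB higher with the narrower spread. Why is unknown, and listeners, practice and tone density could all play a part. Children may differ, so the adult figure is grounds for checking before any baseline is shared.

Begin with a few children and a single loudspeaker, interleaving quiet, wide, narrow and density-matched wide conditions, and allow for the extra total level that matching brings. Provide room for a 20-dB rise, possibly more, and withdraw it only if the ranges agree without matching.

In the study proper, interleave both ranges for each child and refer thresholds to that child's threshold in quiet. Spatial release is the co-located threshold minus the separated one for the same range. Inspect small values for floor effects, because a barely masked child has little to gain. The investigator should keep both co-located conditions, even if that requires a second visit.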